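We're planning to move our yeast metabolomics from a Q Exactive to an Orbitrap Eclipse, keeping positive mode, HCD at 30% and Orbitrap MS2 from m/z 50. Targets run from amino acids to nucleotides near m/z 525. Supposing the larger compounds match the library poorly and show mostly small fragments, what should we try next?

Failure confined to one end of a broad measuring range should make you question the range itself. Signals that never reach a detector look just like signals never produced. You might therefore blame excessive fragmentation and lower an energy that was right.

On the original Fusion, fragments over about five times the first mass can be underdetected, probably a transmission effect, so starting at 50 can spoil spectra for precursors above 250. Reports are mixed even there, and for your newer instrument this is only a suspicion.

To settle it, acquire small, medium and large standards from 50, 70, 85 and 100, leaving energy and ion filling alone. If the range is responsible, heavy ions should gain absolute intensity as the start rises. In that case, begin near 85 and add a scan from 50 for small precursors. If nothing recovers, keep 50 and turn to collision energy.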